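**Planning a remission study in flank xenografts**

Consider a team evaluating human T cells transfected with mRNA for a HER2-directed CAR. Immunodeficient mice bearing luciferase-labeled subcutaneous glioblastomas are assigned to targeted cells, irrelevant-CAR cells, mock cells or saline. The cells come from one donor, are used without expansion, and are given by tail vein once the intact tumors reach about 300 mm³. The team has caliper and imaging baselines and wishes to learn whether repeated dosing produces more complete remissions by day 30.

Use day-30 remission as the primary endpoint, as planned, and size the experiment as an ordinary comparison of proportions. That endpoint loses its value when unexpanded T cells are placed directly on a minute remnant after near-total resection. There, cells lacking a CAR can cure nearly every animal, and the comparison belongs in days 2–8. These mice have whole, established tumors and receive cells through the circulation, so there is no reason to assume such a high control cure rate.

Choose the smallest worthwhile remission rate, p₁, and take the control rate, p₂, from experience with this model or a pilot. Each arm requires approximately 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² animals for 80% power at two-sided 5% significance. Planning values of 50% and 5% give about 12, with some increase needed for exact testing and losses.

Randomize by starting volume, define remission in advance, and score it blind. Count animals removed for tumor progression as failures, and monitor for graft-versus-host disease. Compare the targeted arm with both T cell controls, reporting the differences with confidence intervals.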